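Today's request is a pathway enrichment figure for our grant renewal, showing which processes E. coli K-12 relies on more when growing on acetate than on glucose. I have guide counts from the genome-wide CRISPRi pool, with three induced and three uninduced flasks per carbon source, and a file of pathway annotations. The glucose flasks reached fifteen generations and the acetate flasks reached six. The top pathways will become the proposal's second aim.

A rushed figure could announce that acetate growth depends especially on translation, purely through arithmetic. Suppose a ribosomal guide stalls at a log2 fold change (LFC) of −4.5 in both media. Per generation, that is −0.75 on acetate and −0.30 on glucose. Related genes would share the error, and enrichment would amplify it. Delayed knockdown pushes the opposite way, so I cannot assume the direction. Neither replication nor a linear generation covariate reliably protects me.

I need sound gene calls first. I'll draw a smooth curve through glucose LFC against acetate LFC for all guides. If it is straight with slope 2.5, linear scaling will do. If not, my steps are these.

1. I'll convert to counts per million, take each medium's uninduced mean as the guide's baseline, b, and remove thinly covered guides.
2. For every induced abundance, x, I'll calculate strain doublings as n = m + log2((x + 0.5)/b), with m equal to 15 or 6.
3. I'll put all six induced flasks into one matrix, with guides as rows, and get n* from limma's normalizeBetweenArrays(N, method="cyclicloess"). Processing the media separately would leave the distortion between them intact.
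4. I'll regenerate induced counts as b × 2^(n* − m), scale each flask to its original total, and round. Uninduced counts stay untouched.
5. I'll redraw the plot, then fit ~ condition * exposure in DESeq2. A slope near 2.5 calls for generations of induction, zero for uninduced flasks, centered and scaled. A slope near one calls for an induction indicator, or I would be correcting twice.
6. I'll test the interaction with lfcThreshold=1 and adjusted P below 0.05, remembering that the coding sets the threshold's units.

Before running enrichment, I want interactions centered on zero at every depletion level and few ribosomal hits. Guides at the count floor in both media get set aside.

The proposal should say that this unbenchmarked correction assumes most similarly depleted guides behave alike, and could remove a true global shift. I'll ask for growth rates of individual knockdowns before we commit to an aim, and for matched generations next time.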